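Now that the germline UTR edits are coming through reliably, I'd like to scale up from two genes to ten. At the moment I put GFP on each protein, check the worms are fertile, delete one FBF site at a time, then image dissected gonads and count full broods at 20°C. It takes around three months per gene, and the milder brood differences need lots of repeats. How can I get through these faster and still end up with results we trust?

I'd mutate all the candidate FBF sites in each UTR at once, and dissect individual sites only for genes that respond. This also catches redundant sites. Use one repair template with substitutions in each core motif to preserve spacing, prioritize sites with published FBF CLIP support, and keep two independent lines.

Run the genes in two overlapping batches of five, with imaging as the first screen. Live, staged young adults usually suffice for a distal to proximal GFP ratio, leaving dissection for dim proteins and confirmed hits.

For phenotypes, make the same UTR edit in untagged N2 during the same injection session. Fertility doesn't prove a fusion is fully active, and a weakened protein can hide the effect of overexpression. Check one of your existing genes this way now, since the tag could be contributing to those mild differences.

Reserve full broods for the best three or four genes. Screen first with a fixed 24-hour lay and DAPI measurements of progenitor zone length, and try 25°C, which often strengthens mild germline defects. For final counts, score blind with matched controls across three independent runs. With a standard deviation of 15%, detecting a 10% difference takes about 35 mothers per genotype, so choose the smallest effect you care about beforehand and fix the sample size.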